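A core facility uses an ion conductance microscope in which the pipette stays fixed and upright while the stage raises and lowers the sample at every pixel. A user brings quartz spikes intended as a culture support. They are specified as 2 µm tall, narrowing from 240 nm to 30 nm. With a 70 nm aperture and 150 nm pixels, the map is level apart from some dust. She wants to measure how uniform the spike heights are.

Most people would first rescan with smaller pixels.

**Why is that unlikely to be enough?** A denser grid lands on more apexes, but it cannot make the walls easier to sense. These walls lean only arctan[210/4000], about 3°, from the pipette axis. Current stays above the setpoint until the quartz floor arrives, so a spike's whole height can go unrecorded. Moving the sample instead of the pipette leaves that geometry unchanged.

**What should she change?** She should angle both the pipette and the direction of approach toward the wall's normal. Here that means driving the stage along the inclined pipette's axis. At 40° above the substrate, each retraction must exceed 2/sin 40°, about 3.1 µm. Shadows will extend 2/tan 40°, about 2.4 µm, and turning the sample exposes them.

**When can she trust the heights?** She must first remove the slope, rotate the data into substrate coordinates and measure noise on a grid at that angle. Evidence across instruments is thin, so she should also use electron microscopy to confirm shapes and look for scanning damage.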